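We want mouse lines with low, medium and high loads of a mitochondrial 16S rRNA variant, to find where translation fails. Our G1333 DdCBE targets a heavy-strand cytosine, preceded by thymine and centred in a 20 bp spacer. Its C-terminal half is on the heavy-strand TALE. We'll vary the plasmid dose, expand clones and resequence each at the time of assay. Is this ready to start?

Heteroplasmy can drift during expansion, but resequencing at assay covers that. I'd look instead at how you've shared the enzyme between its two carriers. Each way of tethering complementary fragments can give a different preference for the sides of a substrate, probably through the angle at which they meet it.

Yours favours the light strand, so your series may lack its high end and never cross the threshold. Compensating with more plasmid risks loading your most edited clones with unrelated mutations.

Before starting, move G1333-C to the light-strand TALE and give the heavy-strand TALE G1333-N. Test both orientations by sequencing sorted cells after a week, as the gain varies by site. Then measure mean off-target C-to-T frequency against untreated cells. If it is high, add a hammerhead ribozyme before the polyadenylation signal, join the monomers with T2A, or do both to approach background. Recheck on-target editing, and reach high loads by repeated rounds.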